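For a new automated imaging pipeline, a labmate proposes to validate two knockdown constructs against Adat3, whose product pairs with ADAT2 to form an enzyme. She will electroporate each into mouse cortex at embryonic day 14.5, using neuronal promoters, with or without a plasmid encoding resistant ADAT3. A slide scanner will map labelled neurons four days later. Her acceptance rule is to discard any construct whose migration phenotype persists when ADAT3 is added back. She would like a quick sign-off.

Discarding constructs that fail a simple add-back is standard, but this rule would throw away good reagents. The migration defect from Adat3 silencing is on-target, yet it persists with resistant ADAT3 alone. It is corrected when active ADAT2 accompanies ADAT3. The leading explanation is that too little ADAT2 is available to re-form the enzyme, with aggregation or instability of lone ADAT3 and a knockdown-induced fall in ADAT2 as more tentative possibilities.

For each construct, she should run four arms: empty vector, ADAT3, ADAT2 and both subunits. She should scan these against a non-targeting control, plus ADAT2 and the pair without knockdown as overexpression checks. Her prenatal time point should stay, because migration can catch up later. She should also adjust the ADAT3 dose with ADAT2 in the mix, as too little gives partial rescue.

Should the pair fail, she needs to examine dose and expression and compare the other construct. I will sign off once her rule accepts constructs whose phenotype is reversed by both subunits together.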